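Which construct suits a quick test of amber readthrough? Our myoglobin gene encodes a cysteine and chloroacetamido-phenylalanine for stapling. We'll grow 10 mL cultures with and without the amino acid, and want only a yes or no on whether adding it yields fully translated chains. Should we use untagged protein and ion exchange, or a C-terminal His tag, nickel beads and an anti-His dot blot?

With a protein that can react during isolation, the method may change what you recover. Tagged, nickel-purified myoglobin containing this residue can form dimers and oligomers, for reasons still unknown. That misleads people who judge staple positions by monomer content, and they need tag-free ion exchange followed by incubation at pH 8.5.

Your answer doesn't depend on monomer content. A chain carries the tag only if translation passed the amber codon, and it counts as readthrough whether or not it later joins a neighbour. Use the tag and nickel beads, and spot the two eluates side by side.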